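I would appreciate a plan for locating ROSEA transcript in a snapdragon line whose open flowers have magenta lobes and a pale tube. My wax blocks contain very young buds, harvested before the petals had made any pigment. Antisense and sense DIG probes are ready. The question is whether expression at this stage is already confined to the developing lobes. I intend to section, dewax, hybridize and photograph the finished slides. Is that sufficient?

Orient the blocks to give median longitudinal sections, so that the developing lobe and tube appear together. Your answer depends on recognizing those regions by their shape.

With older, coloured snapdragon petals, you would photograph sections before removing the wax, because pigment can survive embedding and is then lost in later processing. Your buds had made no pigment when harvested, so there is no colour reference to save. Your plan is sufficient.

Collect serial sections, mount and dry them, and dewax normally. Hybridize neighbouring sections with antisense and sense probes, developing both for the same time. Photograph the finished slides at fixed settings, taking an overview and epidermal close-ups. Identify lobe and tube from anatomy, independently of the stain, and score expression in several buds. If the junction is not yet distinct, report position as a fraction of petal length.

Describe the result as an early expression domain. These sections alone cannot establish which individual cells would later have turned magenta.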